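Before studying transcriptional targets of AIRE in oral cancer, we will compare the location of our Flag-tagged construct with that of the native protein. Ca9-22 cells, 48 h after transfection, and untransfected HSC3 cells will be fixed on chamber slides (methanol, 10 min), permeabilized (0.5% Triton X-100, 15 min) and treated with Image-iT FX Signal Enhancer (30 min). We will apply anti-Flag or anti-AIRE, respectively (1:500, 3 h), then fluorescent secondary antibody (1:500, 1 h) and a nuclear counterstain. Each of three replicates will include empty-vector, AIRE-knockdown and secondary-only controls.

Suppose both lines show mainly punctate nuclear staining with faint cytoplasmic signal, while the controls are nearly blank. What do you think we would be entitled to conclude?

You could conclude that both Flag-tagged and native AIRE are predominantly nuclear and concentrated in puncta in these cells, with no sign that the tag or overexpression grossly mislocalises the protein.

The controls support that reading. Blank empty-vector cells show that the Flag signal depends on the construct, loss of staining after knockdown ties the HSC3 signal to AIRE, and the secondary-only slides exclude background from the detection step.

Since both samples are fixed in methanol, one might ask whether precipitation or extraction created the shared pattern. Methanol can remove some soluble protein and coarsen fine structure, but it immobilises proteins quickly and would not carry a cytoplasmic protein into the nucleus. To reverse your conclusion, it would have to strip away a dominant cytoplasmic pool while leaving convincing nuclear foci. That is unlikely for a chromatin-associated transcriptional regulator with a nuclear localisation signal and an oligomerisation domain, for which nuclear dots are the expected distribution. Fixation might alter the exact nuclear-to-cytoplasmic ratio, but your claim does not depend on that number, and the faint cytoplasmic signal is compatible with a minor pool there.

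Because the comparison spans two lines and two antibodies, describe the distributions as similar without comparing intensities. The construct reaches the appropriate compartment, and it is reasonable to proceed with it to the transcriptional target experiments.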